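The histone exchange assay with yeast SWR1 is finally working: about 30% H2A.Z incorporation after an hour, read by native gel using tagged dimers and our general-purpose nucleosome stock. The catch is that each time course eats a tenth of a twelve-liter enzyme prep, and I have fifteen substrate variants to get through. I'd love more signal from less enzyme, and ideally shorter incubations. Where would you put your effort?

I'd start with the nucleosome. SWR1 strongly prefers a long stretch of adjacent free DNA, so if your general stock is a core particle or has short linkers, you may be wasting much of the enzyme.

1. Compare your stock with a nucleosome carrying 60 to 80 bp of linker on one side. If the stock uses Xenopus or human histones, also try yeast histones on identical DNA. The related yeast INO80 slides yeast nucleosomes much faster than Xenopus ones, though SWR1 may not share that preference. Yeast H4 is hard to make in quantity, so check Xenopus H4 as a substitute against a small all-yeast batch. Settle this before building the variants.

2. Put Cy3 or Cy5 on the H2A.Z dimer and a second color on the DNA. Scanning the gel lets you use 5 µL samples at 5 to 10 nM nucleosome, without needing a resolved tag shift.

3. Titrate dimer from about 20 to 100 nM, with 1 mM ATP, a regenerating system and 0.1 mg/mL BSA, at 30°C and around 70 mM KCl. Excess free dimer can stick to DNA, so include a no-ATP control and quench with competitor DNA.

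4. Try 1, 3 and 10 nM SWR1, sampling at 5, 15 and 45 minutes. Screen the variants at one time point in the linear range, alongside your reference substrate, and save full time courses for the interesting ones.

If you already have long linkers and an early plateau, add fresh enzyme or fresh dimer to see which is giving out. Freeze SWR1 in single-use aliquots so that all fifteen variants see the same activity.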